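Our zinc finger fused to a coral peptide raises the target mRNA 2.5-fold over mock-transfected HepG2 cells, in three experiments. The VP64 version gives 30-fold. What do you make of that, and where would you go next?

It could be a weak activator, but mock transfection can't show that the peptide is responsible. Zinc finger binding alone, or the stress of expressing a plasmid, could give 2.5-fold. The VP64 result does show that the site is responsive.

I'd run these together, with equal DNA and two reference genes:

- The zinc finger alone, or fused to a similarly sized inert peptide, is your essential baseline.
- The peptide on a non-targeting zinc finger tests for indirect effects.
- A tag western shows whether expression differences explain the results.

HepG2 cells often transfect poorly, so sorting on a cotransfected fluorescent marker may sharpen the effect. If the fusion beats both controls, try two to four tandem copies and a second target. If it matches either, I'd move to another peptide.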